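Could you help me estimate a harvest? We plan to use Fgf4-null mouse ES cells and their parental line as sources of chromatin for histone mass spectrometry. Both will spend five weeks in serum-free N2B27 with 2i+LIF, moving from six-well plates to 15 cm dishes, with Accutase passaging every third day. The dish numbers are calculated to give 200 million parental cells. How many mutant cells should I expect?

Your calculation borrows one line's growth rate for another and extends it over many passages. Any error in such a rate is multiplied at every split, so even a modest shortfall becomes a large one by harvest. Achieving half the assumed expansion for three passages leaves an eighth of the cells.

The borrowed rate here is the parent's, and you may get far fewer than 200 million mutant cells. Fgf4-null lines can slow severely during long-term serum-free culture in 2i+LIF, even though MEK is inhibited in both genotypes. The reason is unknown, and the evidence is too thin for me to give you a size or an onset. A good first week wouldn't guarantee enough chromatin.

Grow the mutants on fibronectin in 2i+LIF with 10% fetal bovine serum from the beginning. Serum may not restore the whole parental rate, so divide cells harvested by cells seeded to get the fold expansion per passage, F. With k passages left, seed at least 200 million divided by F^k, using recent counts. Since you are comparing histones closely, consider giving a parental culture the same serum history. Then move the dishes to serum-free 2i+LIF at least one day before you collect them.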